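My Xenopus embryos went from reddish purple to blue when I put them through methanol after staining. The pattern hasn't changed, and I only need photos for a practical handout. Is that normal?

Yes, that's normal. Assuming you used NBT/BCIP or BM Purple, methanol washes out the reddish component of the stain and leaves the bluer, insoluble precipitate. It often removes some pink background too, which is why many people include it deliberately. With the pattern unchanged, your embryos are fine to photograph.

Rehydrate them through 75%, 50% and 25% methanol in PBS with 0.1% Tween, for about five minutes each, then rinse in the buffer alone. They are easier to position this way, because evaporating methanol makes them drift. Put them in a dish lined with 1% agarose, with small pits to hold them at the angle you want, and cover them completely to avoid glare.

Use diffuse light from both sides and a white or pale background, setting the white balance once for the whole series. If natural pigment hides any staining, you can bleach postfixed embryos under a lamp in about 1% hydrogen peroxide, 5% formamide and 0.5x SSC, but skip that if the pattern is already clear.

On the handout, call the signal "blue to purple" so that students aren't thrown if theirs looks different. If it will be printed in greyscale, the red channel usually gives the best contrast for blue stain.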